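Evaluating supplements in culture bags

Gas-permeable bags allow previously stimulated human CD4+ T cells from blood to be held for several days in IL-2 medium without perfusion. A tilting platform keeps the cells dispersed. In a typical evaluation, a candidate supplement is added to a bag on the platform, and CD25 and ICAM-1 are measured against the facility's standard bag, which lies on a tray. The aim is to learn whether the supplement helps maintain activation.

The standard bag is an unsuitable sole reference, because prolonged gentle motion can itself depress both markers, even in medium containing IL-2. A useful supplement may then look inert, and an inert one suppressive.

The essential addition is an unsupplemented bag on the platform. From one activated pool per donor, fill four identical bags with the same volume and cell concentration. Tilt two, leave two on the tray, and supplement one of each pair. Sample at filling, after two days and at harvest, recording viability, clumping, percent positive and marker intensity for the whole live singlet population.

First obtain log2(tilted / tray) from the unsupplemented intensities. A negative value is the expected result, and shows how far the baseline has moved. Next obtain log2(supplemented / unsupplemented) within each pair, and compare these two responses for each donor.

No standard size for the decline exists, and laboratories report mixed outcomes, so establish it with a small run in the actual bags. Do not carry the prediction over to perfused bioreactors, where feeding, density and gas exchange also change.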